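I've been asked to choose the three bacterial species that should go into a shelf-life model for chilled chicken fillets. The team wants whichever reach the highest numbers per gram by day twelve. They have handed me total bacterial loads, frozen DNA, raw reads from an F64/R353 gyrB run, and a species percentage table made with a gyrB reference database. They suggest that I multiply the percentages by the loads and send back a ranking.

These reads come from degenerate primers that copy two genes in Firmicutes, gyrB and its paralogue parE, but just gyrB in Proteobacteria. A table built on gyrB alone probably lacks around 80% of the Brochothrix reads and 70–95% of the Carnobacterium reads. Multiplying by total load would carry that distortion into my ranking, and I could pick Pseudomonas or Lactobacillus sakei over a more numerous species.

So I'll rebuild the table first. I need labelled, trimmed references for both genes from several genomes per species, with assignment cutoffs based on their distances. Then, for each fillet, I'll calculate species load = total load × (species gyrB + parE reads) / (all gyrB + parE reads).

Am I counting cells twice? My instinct says so, but species dominated by parE tend, if anything, to remain slightly low after summing. I won't halve them.

The estimates could still be out severalfold, and much more for Brochothrix. Before choosing, I'll run species-specific qPCR on some extracts, regress my loads against it on log scales, and look at each species' residuals. Some 16S profiles should reveal any abundant genus these primers missed.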